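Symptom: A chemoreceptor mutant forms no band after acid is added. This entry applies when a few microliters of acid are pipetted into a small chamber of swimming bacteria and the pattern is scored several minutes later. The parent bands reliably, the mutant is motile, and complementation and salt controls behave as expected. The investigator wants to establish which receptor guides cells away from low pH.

Possible cause: The addition may have acidified the entire chamber. Mutants with intact gradient sensing can then lack a band, and the listed controls will still pass. Counting reversals in uniform acid cannot demonstrate direction either.

Check: Multiply stock concentration by added volume, divide by total volume, and find the resulting pH on titration curves for fresh and spent medium.

Remedy: Switch to a continuous point source that leaves background pH alone. Begin with 25–100 mM HCl microinjected at around 0.4 picoliters per minute into 270 µl. Record from five seconds before needle entry to 10–30 seconds after, and normalize swimmer counts to baseline in three or more movies per strain. Expect wild type to leave within about ten seconds. If motile nonchemotactic cells also clear, reduce the pressure. Delete receptors together as well as singly to uncover redundancy.

Reporting: Until then, describe a banding defect with gradient sensing unresolved. Bulk acidification is a plausible but unproven explanation for disagreement between the assays, and bands may be reliable where background pH holds steady.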